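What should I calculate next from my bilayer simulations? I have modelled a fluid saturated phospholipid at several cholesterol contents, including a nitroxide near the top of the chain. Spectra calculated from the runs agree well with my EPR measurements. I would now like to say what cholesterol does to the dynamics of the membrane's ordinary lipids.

Extract their order and correlation time directly, as two separate results. Your spectral agreement supports the simulated probe, whose response can differ from its neighbours'.

For fluid DPPC simulations, a reasonable first guess is much higher upper-chain order, little change in host time, and a roughly doubled probe time. Borrowing the probe's slowdown thus overstates the effect. A cone model with constant diffusion misses the other way, predicting quicker relaxation because it ignores the slower diffusion that offsets confinement.

Choose the host sn-2 carbon corresponding to your label and define u as the normalized cross product of its C–H bonds. A lone C–H vector is not equivalent. For the probe, cross the N–C bonds.

At every composition, average over molecules and time origins and fit:

⟨P2(u(0)·u(t))⟩ = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Provided the curves level out, plot S and τeff = wτ1 + (1 − w)τ2 against cholesterol for both species.

Agreement among labs is patchy and your lipid may differ, so compare the host dynamics with NMR relaxation measurements.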